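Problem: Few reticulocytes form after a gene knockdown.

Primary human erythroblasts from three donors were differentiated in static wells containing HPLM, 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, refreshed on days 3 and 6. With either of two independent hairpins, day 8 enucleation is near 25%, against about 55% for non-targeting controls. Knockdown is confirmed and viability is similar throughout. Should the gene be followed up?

Treat this as a candidate knockdown phenotype and proceed to the usual rescue experiment. Enucleation near a quarter on day 8 can reflect the basal medium when cells are grown in Iscove's medium, where controls would also be low. These cultures already use human plasma-like medium with sufficient supplements, and the controls perform as expected, so no medium comparison is needed.

Restore expression with a hairpin-resistant construct, keep the culture conditions unchanged, and score enucleation again. Examine cytospins to distinguish an earlier maturation arrest from failed nuclear extrusion.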